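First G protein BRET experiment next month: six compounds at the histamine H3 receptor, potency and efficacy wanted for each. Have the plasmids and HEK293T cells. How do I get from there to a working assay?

H3 couples to Gi/o, so I'd establish a histamine response with a Gi1 or GoA dissociation sensor first. Assuming yours is TRUPATH:

1. Transfect a 10 cm dish at about 70% confluence with 1 µg each of receptor, Gα-Rluc8, Gβ and Gγ-GFP2. Prepare a control without receptor too.
2. The next day, seed 30,000 to 50,000 cells per well in white, poly-D-lysine-coated 96-well plates.
3. A day later, replace the medium with HBSS containing 20 mM HEPES, pH 7.4. Add fresh coelenterazine 400a to 5 µM and wait five minutes.
4. Add histamine from 10 pM to 10 µM, and read after five to ten minutes near 410 and 515 nm. Activation lowers the 515/410 ratio.
5. Once that curve is reproducible, run your compounds in duplicate on three separate days, with histamine and vehicle on every plate. Fit pEC50 and Emax as a percentage of histamine.

For an Rluc8/Venus sensor, use coelenterazine h and read near 480 and 530 nm.

If the window is small, titrate receptor DNA and try the other Gα. H3 is constitutively active, so high expression can consume the window. Include pitolisant as an inverse agonist control, and retest any flat compounds against an EC80 of histamine, since they may be antagonists.

Spare receptors can make partial agonists look full. This varies between systems, so check yours with a known weak partial agonist. If it matches histamine's maximum, lower the receptor DNA or try the other Gα before ranking efficacy.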